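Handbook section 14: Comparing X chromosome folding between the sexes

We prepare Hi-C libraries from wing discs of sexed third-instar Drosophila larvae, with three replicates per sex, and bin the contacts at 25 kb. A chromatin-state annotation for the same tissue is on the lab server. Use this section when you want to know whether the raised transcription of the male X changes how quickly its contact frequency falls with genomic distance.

1. Downsample raw cis counts to equal coverage, then balance each chromosome without its first two diagonals. This equalizes depth, but the male X still lacks a paired homolog.
2. Fit log P = a + b log s, where P is median contact at separation s, over about 50–375 kb. Compare against the female X and the spread among autosomes in every replicate, to gauge ordinary variation.
3. Simulate the X as a semiflexible polymer twice, with homologs tethered and with them apart, keeping chromatin states identical. This is the essential control. A lone fibre appears more flexible and makes relatively more distant contacts, so its curve can flatten without extra transcription.
4. Let the untethered chains refold. Merely deleting inter-homolog contacts preserves the paired shape and wrongly predicts steepening.
5. Split the curves by chromatin state. Active chromatin decays slowly even when paired, whereas flattening shared by inactive chromatin is consistent with lost pairing.
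6. Report the attribution as provisional, because the pairing effect rests on one model, with flexibility inferred. Check whether it survives other plausible tether fractions.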